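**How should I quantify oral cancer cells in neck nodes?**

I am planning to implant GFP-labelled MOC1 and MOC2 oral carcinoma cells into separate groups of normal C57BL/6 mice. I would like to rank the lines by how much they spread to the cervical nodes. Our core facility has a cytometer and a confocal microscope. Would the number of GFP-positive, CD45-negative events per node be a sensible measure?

A tumour's fluorescent protein can be present in a draining node without being inside a tumour cell. With tdTomato-labelled EO771 mammary tumours in female C57BL/6 mice, it accumulates on follicular dendritic cell (FDC) networks, giving similar signal whether the tumours spread readily or poorly. Counting that signal overstates metastasis and can make different lines look alike. FDCs are CD45-negative stroma, so your gate cannot be trusted to remove them.

That is the model in which the effect is established. Don't assume GFP in oral tumours is exempt. Start with sections, as follows.

1. Include mice with unlabelled tumours. Collect all nodes at matched primary sizes so that growth does not confound spread, and note the days since implantation.
2. Fix each node and cryosection a minimum of three levels. Tiny deposits may still lie between them.
3. Stain FDCs with CD21/35, follicles with IgD and nuclei with DAPI, keeping the green channel free.
4. Image several nodes per line and the unlabelled controls with identical staining and settings. Make sure that you can see the networks and that labelled tumour processed the same way still glows. Otherwise, an absence of signal tells you nothing.
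5. If GFP above the control traces the networks, exclude it. This shows that reporter has been transferred, without showing how. If the networks match the control, you can omit FDC exclusion under those conditions.
6. In either case, look for GFP inside macrophages and exclude it, with a macrophage marker where needed.
7. Count intact, nucleated, GFP-filled cells that lack CD21/35. Look in the subcapsular sinus and follow any deposits inward.

This is a recommended way to score, and its performance relative to flow hasn't been measured. If your networks carry GFP, rank the lines by the section counts, and use the cytometer only after validating its readout against them.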